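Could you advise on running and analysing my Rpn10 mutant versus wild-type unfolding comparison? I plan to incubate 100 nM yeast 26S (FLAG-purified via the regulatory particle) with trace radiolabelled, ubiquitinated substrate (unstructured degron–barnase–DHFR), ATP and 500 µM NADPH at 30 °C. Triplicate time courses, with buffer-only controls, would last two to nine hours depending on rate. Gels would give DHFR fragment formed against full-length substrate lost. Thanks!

I start from what the ratio measures. Once the proteasome has consumed the degron and barnase, it either unfolds NADPH-stabilised DHFR or releases it as a fragment. A mutant that merely recruits substrate slowly will lose full-length protein slowly but give the same fragment yield per molecule engaged, so this design can separate recruitment from unfolding.

My first concern is whether conditions hold for nine hours, especially as the slower proteasome gets the longer incubation. At very roughly 50 ATP per particle per minute, 100 nM proteasome uses 0.3 mM an hour. That matters with only 1 mM ATP, but the usual creatine phosphate and creatine kinase system takes care of it. NADPH also decays, but 500 µM is so far above its micromolar or tighter binding constant that nearly all would have to disappear, which is unlikely near pH 7.5.

I also wonder about free regulatory particles, which the FLAG purification will collect too. They could slow the reaction or deubiquitinate substrate without degrading it. A modest excess should mainly affect rate, provided I count deubiquitinated full-length protein as remaining substrate. A native gel would show whether the preparations differ grossly in assembly.

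I would therefore run the comparison as planned, with ATP regeneration, matched amounts of assembled 26S and the same substrate batch, sampling densely early and continuing towards a plateau. I would quantify all full-length species, including the ubiquitinated smear, correct against the buffer controls, and divide each signal by its number of labelled residues. The fraction released, f, is then fragment formed divided by full-length lost, and unfolding ability is U = 1/f − 1, so 20% release gives U = 4. I would report U and the disappearance rate separately. A higher f in the mutant means poorer unfolding relative to release, while slower loss with unchanged f points to impaired recruitment or initiation.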